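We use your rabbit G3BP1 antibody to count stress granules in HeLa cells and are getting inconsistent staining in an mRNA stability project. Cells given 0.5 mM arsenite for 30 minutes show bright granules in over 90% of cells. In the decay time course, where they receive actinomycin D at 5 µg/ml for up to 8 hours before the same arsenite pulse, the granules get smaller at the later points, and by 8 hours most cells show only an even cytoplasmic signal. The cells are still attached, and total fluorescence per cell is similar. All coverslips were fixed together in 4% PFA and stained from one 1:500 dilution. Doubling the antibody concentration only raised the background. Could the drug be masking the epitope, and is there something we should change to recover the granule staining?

Epitope masking is very unlikely. The antibody appears to be working, and the cells are most likely making fewer granules. Total fluorescence is unchanged, so G3BP1 is still being detected but is no longer concentrated into foci.

Stress granules assemble on mRNA released from ribosomes. Hours of actinomycin D deplete cytoplasmic mRNA and shift RNA-binding proteins such as HuR and TIA1 out of the nucleus, which can further alter assembly. That fits the gradual shrinkage you see. A less likely contributor is a weaker response to arsenite after long treatment.

Please return to 1:500 and keep your fixation as it is. To confirm the explanation, compare 0, 4 and 8 hours of drug, each with and without arsenite, alongside an 8 hour vehicle control:

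- Co-stain for eIF3b or PABP. If these are also diffuse, the granules are absent. Clear granules without G3BP1 signal would justify trying a second G3BP1 antibody.
- Run oligo(dT) FISH, which should show falling cytoplasmic poly(A) RNA and loss of foci.
- Blot for phospho-eIF2α and total eIF2α. Normal induction places the defect at assembly, while weak induction points to altered stress signalling.
- Stain for cleaved caspase-3, since attached cells can already be entering apoptosis.

Recovering the granules will take a change in design. If you want to know how stress affects decay, add actinomycin D with or just after arsenite, bearing in mind that hours of 0.5 mM arsenite are toxic and granules clear within a few hours of washout. If you need the current order, use only the early points where granules still form.

For longer time courses, 4-thiouridine labelling or a 5-ethynyl uridine pulse and chase measures decay without blocking transcription. For a single transcript, a Tet-off reporter works well. Switching to DRB or triptolide is unlikely to help, because they also deplete mRNA.

For your existing images, report granule number and area per cell at each time, and treat the decline as an effect of the pretreatment.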